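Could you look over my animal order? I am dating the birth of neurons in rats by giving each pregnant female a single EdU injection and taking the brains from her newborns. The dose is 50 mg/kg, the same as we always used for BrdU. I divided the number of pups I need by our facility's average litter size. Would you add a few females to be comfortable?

Bring the dose down to 25 mg/kg before adding any animals. EdU is more toxic than BrdU, and a single injection above roughly that level can shrink litters by delivery, so your facility's average may promise more pups than you get. Between 10 and 25 mg/kg, you can expect nearly normal litters and clearly labeled neurons, which makes that average a reasonable starting point. The cutoff is not firmly established, so check your first deliveries against facility records. If they run small and staining is bright, go down toward 10 mg/kg.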